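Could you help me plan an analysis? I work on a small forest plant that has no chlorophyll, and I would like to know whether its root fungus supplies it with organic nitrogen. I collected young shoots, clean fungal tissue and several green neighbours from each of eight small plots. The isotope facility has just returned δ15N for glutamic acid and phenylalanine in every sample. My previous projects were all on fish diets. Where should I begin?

Begin by keeping the two amino acids apart. Unlike fish, such plants can raise phenylalanine roughly 10–20‰ above their source while hardly altering glutamic acid, so the familiar difference makes them look autotrophic.

For each compound, subtract the mean of that plot's green neighbours from your plant's value. Then take plant minus fungus. You have support for uptake if both compounds stand clearly above the neighbours' variation and phenylalanine gains more over the fungus. That offset is thinly documented, so check that it recurs across your plots.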